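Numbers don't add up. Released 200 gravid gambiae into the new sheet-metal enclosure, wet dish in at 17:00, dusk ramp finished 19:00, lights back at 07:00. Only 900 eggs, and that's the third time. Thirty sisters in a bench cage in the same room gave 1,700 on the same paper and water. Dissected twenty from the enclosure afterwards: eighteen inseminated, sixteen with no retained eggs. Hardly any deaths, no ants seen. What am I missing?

The missing eggs are most likely on the enclosure floor. The sisters gave about 57 each, so 160 spent females should have produced roughly 9,000, and I'm recovering a tenth. Sheet metal probably looks like water, while an unlit dish is hard to find, so gambiae drop eggs on the floor, where they shrivel and pass for dust.

1. Before anyone cleans, I'll search the floor and seams with a torch, wipe measured patches with damp white paper, and check it under the microscope. Widespread eggs fit this explanation, while clusters at seams or drains suggest competing moisture that needs drying out.

2. For the next run, I'll put the dish near where females rest before dusk and aim a dim, cool lamp at it all night, keeping the normal room cycle. There's no established brightness, so I'll use the faintest light that picks out the dish, limit spill onto the metal, and check the timer doesn't cut its power.

3. I'll repeat the bench control and count dish and floor eggs separately, with and without the lamp, hoping for 40 to 50 per female in the dish.

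4. If strays persist, I'll cover the floor and lower walls with dry, matt white paper, taped at the edges, and offer three or four wide black dishes with wet paper and shallow water. If that works, a pale, matt, washable liner makes it permanent.

If eggs are still missing everywhere, a counted batch left overnight will test for unseen scavengers. Meanwhile, females can lay in bench cages.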